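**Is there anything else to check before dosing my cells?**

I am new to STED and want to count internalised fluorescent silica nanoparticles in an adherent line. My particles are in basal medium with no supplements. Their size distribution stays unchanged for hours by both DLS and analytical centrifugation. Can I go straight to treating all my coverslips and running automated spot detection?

Switch to complete medium with 10% fetal bovine serum, and try one coverslip first. Your measurements only establish stability in suspension. Unprotected silica can still clump at cell surfaces into micrometre-scale patches that overload the detector and cannot be segmented. Using less light just makes individual particles disappear.

Prepare the dilution fresh, at around 9 × 10¹⁰ particles/mL, expose for five hours, wash twice and fix. Let the cell images decide whether dispersion is adequate. Separate spots mean you can proceed, while patches call for fewer particles. State that serum was present, because uptake without it may be higher.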